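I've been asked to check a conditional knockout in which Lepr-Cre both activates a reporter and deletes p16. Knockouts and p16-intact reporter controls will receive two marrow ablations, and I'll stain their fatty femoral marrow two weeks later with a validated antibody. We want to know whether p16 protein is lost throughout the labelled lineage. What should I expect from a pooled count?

I'm selecting cells by a mark that survives changes of fate, and that causes trouble whenever ancestry is reported as present identity. After repeated injury, this lineage's p16 is mostly in adipocytes that have kept the reporter, so calling my positive cells senescent stroma would be wrong.

Does my question depend on their being stroma, though? It covers the entire lineage. A deletion passes to descendants just as the activated reporter does, so labelled adipocytes belong in the count. A p16-positive reporter cell in a knockout would point to incomplete loss whatever it had become.

I expect clear staining in control reporter cells and, if deletion is efficient, little above background in the knockouts. I'll count all reporter cells together, as usual, and give each mouse's p16-positive fraction for the Lepr lineage.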